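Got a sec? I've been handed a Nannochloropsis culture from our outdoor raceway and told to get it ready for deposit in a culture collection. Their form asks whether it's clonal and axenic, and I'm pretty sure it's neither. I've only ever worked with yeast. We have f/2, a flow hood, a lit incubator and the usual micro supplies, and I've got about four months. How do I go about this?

You can streak it to single colonies much as you would yeast, but each round takes two to four weeks, so start now.

1. Keep a liquid backup in f/2 at the raceway's salinity, around 22°C and 50 µmol photons/m²/s.

2. Streak or spread dilutions on f/2 with 1% agar. Seal with Parafilm and incubate in the light.

3. Pick about ten isolated green colonies, avoiding bacterial growth under a dissecting scope, and restreak twice. That gives you clones, often clean ones.

4. Grow each in liquid, then test in marine broth and on marine agar for two to three weeks in the dark. Check by microscopy too, ideally with DAPI, since many bacteria won't grow on either.

5. If bacteria persist, try ampicillin plus cefotaxime at about 100 µg/mL each for a week, then replate. Starting this alongside your second streak saves time. Retest after two antibiotic-free transfers.

6. Confirm your chosen clone by 18S or rbcL sequencing, because raceways get invaded by lookalike green algae.

Email the collection now about the volume and provenance details they need. Many accept clonal cultures that contain bacteria, so that is your fallback.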